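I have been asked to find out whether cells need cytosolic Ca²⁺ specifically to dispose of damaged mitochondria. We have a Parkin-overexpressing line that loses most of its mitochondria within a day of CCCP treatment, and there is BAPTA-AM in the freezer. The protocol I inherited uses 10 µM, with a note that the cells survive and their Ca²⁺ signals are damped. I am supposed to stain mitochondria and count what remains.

What would leftover mitochondria tell me? They are degraded by the same machinery as other autophagic cargo, and BAPTA-AM can stall that machinery at 10 µM. I could see a striking block with no mitophagy-specific need for Ca²⁺, and neither survival nor buffering would warn me. My first job is therefore to find a dose that leaves general autophagy running.

I will compare vehicle with 2.5, 5 and 10 µM, loading identically in every assay. For each, with and without CCCP, I need paired wells, one receiving 200 nM bafilomycin A1 for about 2 h. I will blot for LC3, normalize for loading, and calculate:

Flux = LC3-II with bafilomycin − LC3-II without it.

The pairing matters because a strong band alone could mean either induction or blocked turnover. Any dose that suppresses flux relative to vehicle is out, however impressive its phenotype.

My likely choice is 5 µM, which can inhibit clearance in Parkin-expressing RPE1 cells without detectably impairing flux. Support for that window is narrow and lacks direct Ca²⁺ measurements, so I must verify it here. I want replicate flux estimates close to vehicle, since a noisy, nonsignificant difference proves little.

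At a passing dose, I will include the chelator during a 3 h pulse of 10 µM CCCP, allow 21 h in fresh medium, and score the percentage of cells retaining more than five mitochondria.

If clearance falls, live imaging of fragmentation, Parkin recruitment and perinuclear clustering should help locate the affected step. I will also try equimolar EGTA-AM, which has similar affinity but binds much more slowly. Inhibition by BAPTA alone would suggest fast, local signals without excluding off-target effects. For genetic support, I will silence the mitochondrial Ca²⁺ uniporter or all three IP3 receptors together, because single isoforms may be redundant.

If only flux-suppressing doses inhibit clearance, I will report that chelation cannot establish a specific role.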